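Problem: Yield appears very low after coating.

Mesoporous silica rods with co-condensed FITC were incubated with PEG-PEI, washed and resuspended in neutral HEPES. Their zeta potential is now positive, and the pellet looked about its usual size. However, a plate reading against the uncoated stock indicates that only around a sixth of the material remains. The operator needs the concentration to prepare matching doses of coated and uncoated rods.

Likely cause: The rods may still be present but emitting less. This coating can lower brightness by a factor of about 5 to 20. A positive zeta potential does not guarantee a higher pH at the dye, and PEI may instead hold protons nearby. Neither the mechanism nor the range is firmly established. Do not concentrate the suspension to match fluorescence, as this could multiply the real dose.

Check: Take uncoated rods through identical incubation and washes without polymer. At the same nominal silica concentration and gain, determine R = (coated − blank)/(bare − blank). Repeat after rocking aliquots overnight in 1 M NaOH, which dissolves the rods. If R approaches 1, the material was there and its dye was suppressed. If R stays low, examine the washes for label and confirm the silica mass independently.

Remedy: Dose by silica mass. For subsequent liquid samples, make standards from each formulation's dosing suspension in the same medium, and digest them together with the samples. Read at about 490 nm excitation and 520 nm emission, then divide the blank-corrected signal by that formulation's slope.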